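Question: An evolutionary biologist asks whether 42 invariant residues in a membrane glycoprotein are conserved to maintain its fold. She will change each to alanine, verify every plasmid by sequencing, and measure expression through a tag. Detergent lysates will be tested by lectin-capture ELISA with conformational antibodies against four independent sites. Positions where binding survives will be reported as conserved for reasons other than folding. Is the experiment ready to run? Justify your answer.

Model answer: Stray mutations might ordinarily confuse such a scan, but sequencing deals with them. The difficulty is that she will argue from an absence of damage, seen in just one kind of preparation. Damage that is evident when a molecule is presented one way may be invisible when it is presented another.

Her only view is of solubilized, lectin-bound protein. In some regions that format can detect far fewer apparent folding defects than staining of cells does, though neither the cause nor the prevalence of the discrepancy is known. Every defect missed would become a claim that a residue is conserved for some other purpose, and she would underestimate the structural constraint on the protein.

The experiment is therefore incomplete. Surviving binding in a lysate ELISA cannot show that the fold tolerates a substitution unless membrane-associated protein confirms it. She should also test all 42 mutants by flow cytometry of fixed, permeabilized cells, with both assays titrated into the linear range. Mutants expressed below about 40% of wild type should be set aside, and the rest flagged in either assay if all antibodies give under 50% of wild-type binding after mock subtraction. Replicated disagreements call for an independent readout, such as surface delivery. Only positions that retain binding in both formats should be proposed as conserved for reasons other than folding.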